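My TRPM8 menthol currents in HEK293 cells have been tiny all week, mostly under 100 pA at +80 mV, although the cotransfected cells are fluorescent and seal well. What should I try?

I'd first make fresh menthol and apply 500 µM at about 22 °C, since menthol evaporates from solutions and warmth strongly suppresses TRPM8. Dilute a 500 mM ethanol stock that day, and check that perfusion reaches the cell.

Then try bath solution at about 15 °C while ramping from −100 to +100 mV. A large, outwardly rectifying cold response points to the menthol or its delivery. If cold and menthol together fail, suspect the channel DNA, because fluorescence only confirms the marker. Check it on a gel and transfect a trusted prep at about 5:1 channel to marker, recording after 24 to 48 hours.

If currents start larger and fade, limit desensitization with calcium-free bath and 5 mM EGTA plus 2 mM MgATP inside, or use perforated patch.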